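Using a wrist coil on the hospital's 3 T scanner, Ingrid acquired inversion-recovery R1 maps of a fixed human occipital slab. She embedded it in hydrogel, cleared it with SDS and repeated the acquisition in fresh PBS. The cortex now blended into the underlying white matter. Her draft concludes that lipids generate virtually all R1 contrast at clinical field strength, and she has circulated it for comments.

This conclusion needs another scan. At any field strength, contrast fades when water dilutes the tissue, and Ingrid's slab may have reached three times its initial volume. She should bring it back to size in 47.5% 2,2′-thiodiethanol (TDE), verify grey and white volumes, and remap once the rates stabilize. The draft should give the fraction of the white-minus-grey difference lost in both PBS and TDE. Partial recovery is plausible, though not well established. If it appears, “virtually all” is unsupported, even allowing that TDE itself affects relaxation.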